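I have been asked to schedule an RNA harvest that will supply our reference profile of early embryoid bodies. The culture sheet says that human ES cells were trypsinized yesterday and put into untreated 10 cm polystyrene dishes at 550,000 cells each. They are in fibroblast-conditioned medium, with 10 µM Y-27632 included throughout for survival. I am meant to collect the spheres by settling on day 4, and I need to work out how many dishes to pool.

I should start new dishes with unconditioned medium, no inhibitor and about ten million cells each. Pooling the existing ones is unlikely to give me embryoid bodies.

Our seeding works out to roughly 10,000 cells/cm². At that density, conditioned medium plus continuous Y-27632 lets human ES cells attach to untreated polystyrene and self-renew, mostly apart from each other. Blocking ROCK lowers the myosin II activity that holds their junctions together. The combination matters, since the same dose leaves colonies intact on Matrigel and gives no attachment on bare plastic in mTeSR. Collecting the liquid would miss most of our cells, and scraping would probably give me an undifferentiated profile with the wrong label.

This behavior rests on one laboratory's work, so tomorrow I will focus on the dish floor and swirl gently, looking for compact cells that stay put. I will also stain a dish for Oct3/4, Nanog and E-cadherin, expecting positive nuclei and few stained junctions. The harvest date will count from the new seeding.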